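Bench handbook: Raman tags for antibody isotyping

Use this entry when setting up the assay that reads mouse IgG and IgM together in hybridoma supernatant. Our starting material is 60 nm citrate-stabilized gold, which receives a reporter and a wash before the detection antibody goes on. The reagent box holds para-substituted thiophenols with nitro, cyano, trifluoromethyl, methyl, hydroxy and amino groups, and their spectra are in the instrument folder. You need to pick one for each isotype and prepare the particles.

1. **Sort by Hammett σp before opening the spectra.** The order is nitro (0.78), cyano (0.66), trifluoromethyl (0.54), methyl (−0.17), hydroxy (−0.37) and amino (−0.66). This step matters most. The particles repel one another by charge, thiol binding strips away charged citrate, and electron-withdrawing groups, which have positive values, keep that loss small.

2. **Set the donors aside.** Hydroxy and amino look suited to water, but they bring the gold down quickly, however useful their bands are. Methyl lies close to the failure line of roughly −0.2. That line is based on few compounds and can shift with pH, dose or diameter, so always complete step 7.

3. **Choose distinct bands from the top of the order.** Nitro at 1336 cm⁻¹ and cyano at 2225 cm⁻¹ are our default. Trifluoromethyl comes next, but record single-tag spectra first because it may overlap with nitro.

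4. **Buffer a fresh portion of gold.** Adjust 1 mL (2.6 × 10¹⁰ particles) to 2 mM borate, pH 8.5, to keep coating conditions consistent. Carry an uncoated portion through the same handling to reveal ordinary losses.

5. **Add 2 µL of 2 mM reporter in acetonitrile.** Include dithiobis(succinimidyl propionate) now if you need covalent antibody attachment. Vortex and rotate for five minutes at room temperature so that the thiol coats evenly.

6. **Wash away free reporter.** Spin for ten minutes at about 5,500 rpm, corrected for your rotor, and take up the pellet in 1 mL of 2 mM borate.

7. **Judge the batch now, since spinning exposes weak coatings.** Require a red colour and the same absorbance near 539 nm as the control. Favour zeta potentials nearest the control's, about −50 mV. Discard anything violet or with black sediment. Sizing alone misses material that has settled, and electron microscopy shows clumps made by drying.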